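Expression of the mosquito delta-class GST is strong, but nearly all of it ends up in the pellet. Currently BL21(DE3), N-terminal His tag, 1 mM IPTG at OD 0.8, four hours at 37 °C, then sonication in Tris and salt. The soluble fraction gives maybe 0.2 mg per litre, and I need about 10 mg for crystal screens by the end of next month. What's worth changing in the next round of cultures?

Drop the temperature first, since fast expression at 37 °C is probably outrunning folding. Grow to OD 0.6, cool the flasks to 18 °C before adding 0.1 mM IPTG, and leave them for 16 to 20 hours. Reaching just 2 to 3 mg per litre would get you there with 4 to 6 litres.

Before scaling up, compare 50 ml cultures at 18 and 25 °C with 0.05 and 0.2 mM IPTG, running total, soluble and nickel-bound fractions on a gel. Lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 1 mM TCEP, with lysozyme and short sonication bursts on ice. Unbroken cells can mimic inclusion bodies, so if the pellet lane also contains most of the host proteins, improve the lysis.

If it stays insoluble, try co-expressing GroEL/GroES, or use Rosetta if the gene is rich in rare codons. I'd also start a cleavable His-SUMO or MBP fusion now, so that the backup is ready within your deadline. Keep the pellets too, as refolding from 8 M urea by dilution is a reasonable last resort for a GST.

Aim for 15 to 20 mg off the nickel column to allow for losses, and check for CDNB activity and a clean dimer on gel filtration. You can start screening early, since a 96-condition plate with 200 nl drops needs only about 0.3 mg.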